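A process with capacity in reserve can suffer considerable damage and still deliver its full output. Yeast, for example, make far more of the carrier Pex7 than they need to bring proteins into peroxisomes. A mutant that handles Pex7 badly therefore imports normally. Reduce the carrier to a level that healthy cells just tolerate, and the mutant fails. Revealing the defect takes a test with little margin left.

**Worked case**

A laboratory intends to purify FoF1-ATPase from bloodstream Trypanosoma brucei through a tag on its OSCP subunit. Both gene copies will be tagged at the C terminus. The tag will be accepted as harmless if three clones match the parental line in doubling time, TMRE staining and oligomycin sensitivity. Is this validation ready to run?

Acceptance here rests on finding no difference in a system with a large reserve. The ATPase corresponds to Pex7, and growth and staining to import. Since both can persist after over 90% of a subunit is lost, a damaging tag could pass, and defective complexes be studied as normal ones.

The yeast case suggests adding stress but cannot say which kind. Oligomycin, although it acts directly on the enzyme, shifts only about twofold in EC50 after strong knockdown. Carboxyatractyloside, which restricts ATP entry through the ADP/ATP carrier, can shift tenfold or more. This advantage is unexplained and rests on few knockdowns, so its value for tags needs checking.

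Add a carboxyatractyloside titration of nine or ten threefold steps, reaching millimolar concentrations, with a four-day OSCP knockdown as positive control. Compare resazurin EC50 values with the parent's, and examine any sensitised clone by blue native immunoblot before accepting it.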